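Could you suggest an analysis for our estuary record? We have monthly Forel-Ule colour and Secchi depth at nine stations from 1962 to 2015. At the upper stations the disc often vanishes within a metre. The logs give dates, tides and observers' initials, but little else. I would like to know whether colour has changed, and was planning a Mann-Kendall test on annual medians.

First establish whether your early observers could record brown. The scale has two parts, Forel (1-11) and Ule (12-21), and quietly adding the second creates apparent browning from perfectly plausible numbers. Take samples with Secchi depths up to about 2 m and tabulate the yearly share reaching 12. Years with almost none, where full-scale years predict many, were probably capped, whether or not the logs say so. Remove those periods completely, including their clear-water samples. Start Mann-Kendall where high classes become regular, disregarding isolated earlier appearances, and report how the trend changes.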